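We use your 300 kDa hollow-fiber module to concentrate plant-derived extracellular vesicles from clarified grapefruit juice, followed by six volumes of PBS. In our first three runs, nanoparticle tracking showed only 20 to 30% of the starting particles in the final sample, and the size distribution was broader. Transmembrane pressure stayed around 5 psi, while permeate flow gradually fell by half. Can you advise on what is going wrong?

Your vesicles are most likely sticking to the membrane in a fouling layer, which would explain both the low recovery and the falling flow. Grapefruit pectin makes this worse, and the broader distribution suggests aggregation.

On the next run, measure total particles in the feed, permeate, retentate and a module rinse, then address the losses in this order:

1. If the rinse is rich in particles, or many remain missing, suspect fouling. Spin the juice at 10,000 × g for 30 minutes and filter at 0.45 µm, checking recovery. Restrict permeate flow to keep transmembrane pressure around 1 to 2 psi, and concentrate only fivefold before washing.
2. If size rises as counts fall, suspect aggregation. Keep shear near 2,000 to 4,000 per second and avoid foaming. Sample before and after adding PBS, since the pH shift can precipitate juice components.
3. If the permeate contains substantial numbers, test module integrity, and try 100 kDa if it passes.

Before harvesting, close the permeate and recirculate for ten minutes. Drain, repeat with one or two hold-up volumes of PBS, and pool after counting.

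Nanoparticle tracking also counts juice colloids, so some apparent loss may be purification. Compare feed and product after size exclusion chromatography, which is also a good replacement for diafiltration if recovery stays poor.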